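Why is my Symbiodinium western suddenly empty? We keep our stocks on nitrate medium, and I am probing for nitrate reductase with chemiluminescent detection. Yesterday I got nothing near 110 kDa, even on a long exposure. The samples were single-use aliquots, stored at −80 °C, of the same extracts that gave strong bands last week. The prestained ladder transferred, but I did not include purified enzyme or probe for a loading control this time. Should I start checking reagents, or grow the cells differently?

Start with the reagents and the blot.

Growth conditions are a real concern when a new extract comes from Symbiodiniaceae growing steadily on nitrate. Those cells can assimilate nitrate while holding too little reductase to show up. The remedy in that case is to deplete them of nitrogen, restore nitrate in the light and harvest within hours. However, your very same extracts gave strong bands last week. They contained enough enzyme at harvest, so something has changed in storage, handling or detection.

Work through it in this order.

1. Stain the membrane for total protein. A transferred ladder does not prove that your samples were loaded properly. If the upper part of the lanes is bare, check the transfer buffer, time and gel contact.

2. Test the substrate with a little of your enzyme-linked secondary antibody. If there is no light, replace each in turn. With a peroxidase conjugate, make sure nobody has added azide to its buffer.

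3. Compare your antibodies with last week's record. Confirm that the secondary matches the host of the primary, and make fresh dilutions of both.

4. Thaw another aliquot on ice and prepare it exactly as before. Run the previous load beside purified plant nitrate reductase, and also probe for cytochrome f near 32 kDa.

5. Read the controls first. If the purified enzyme is blank, the fault is still in the blotting procedure. If it works but both algal bands are missing, examine loading and sample preparation. If it and cytochrome f both work while the algal reductase stays absent, suspect degradation or precipitation in the aliquots and check the freezer log.

6. Once the band returns, rerun the samples and divide its background-corrected intensity by that of cytochrome f.

You only need fresh cells if the stored material has deteriorated. In that event, repeat the culture and harvest conditions that produced these extracts.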